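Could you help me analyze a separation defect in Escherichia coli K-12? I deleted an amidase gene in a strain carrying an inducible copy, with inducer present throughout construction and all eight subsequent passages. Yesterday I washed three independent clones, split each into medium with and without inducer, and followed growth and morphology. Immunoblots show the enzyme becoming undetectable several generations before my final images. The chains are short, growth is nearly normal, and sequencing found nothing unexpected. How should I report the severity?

Go ahead with the ordinary comparison of induced and uninduced cultures, and report a mild defect under these conditions. Passage history becomes a concern when cells have been propagated without the amidase, because they can adapt and look healthier despite a clean genome. Your clones had inducer during construction and every passage, so they first experienced the enzyme's absence while you were measuring them. There is no reason to rebuild them or add a passaging series.

For growth, fit the logarithm of optical density against time over the exponential interval after the enzyme became undetectable. Divide each uninduced rate by its paired induced rate, and show all three ratios.

For separation, count cells per chain in randomly chosen fields at matched times, including any clumps. Plot the full distributions, and give the median, upper range and fraction of cells in chains. Treat the clone as the unit of replication.

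Present the immunoblots alongside these results and state the time since washout. Describe the phenotype as that of depletion, since some enzyme may remain below the detection limit.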